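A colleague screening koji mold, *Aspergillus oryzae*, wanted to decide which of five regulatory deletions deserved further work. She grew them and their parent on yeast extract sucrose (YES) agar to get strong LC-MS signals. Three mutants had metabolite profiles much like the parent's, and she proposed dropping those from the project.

She should retest those three before dropping them, because a productive medium can conceal a regulatory defect. In *A. niger*, YES removes the need for LaeA in making several compounds that require it on Czapek yeast autolysate (CYA) agar. Whether her regulators behave similarly is uncertain. She can find out by growing the mutants and parent side by side on CYA and YES, extracting them identically, and comparing peak areas within each medium. Any mutant that reproducibly loses a parental compound on either agar should stay in the project.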